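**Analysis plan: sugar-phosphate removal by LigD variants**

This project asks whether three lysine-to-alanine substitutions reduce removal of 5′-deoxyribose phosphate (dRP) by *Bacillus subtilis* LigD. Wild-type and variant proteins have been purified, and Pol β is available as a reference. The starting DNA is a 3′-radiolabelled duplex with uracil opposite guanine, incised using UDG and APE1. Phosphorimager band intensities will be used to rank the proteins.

**Primary comparison.** We will rank variants on a pre-filled nick. Unlike Pol β, LigD needs the gap in the incised duplex filled before release becomes detectable. A conventional assay lacking metal and nucleotide would make even wild type appear inactive.

Two adjoining oligonucleotides will cover the whole template. The downstream one will bear the 3′ label and an additional unpaired, 5′-phosphorylated deoxyuridine, which UDG will convert to dangling dRP. Reactions will omit nucleotides and be run with and without 0.6 mM MnCl₂.

**Secondary comparison.** Because support for the filling requirement is limited, we will also test gapped DNA in MnCl₂ with no nucleotide, 10 µM dCTP or 10 µM CTP. A variant defective only here may have impaired synthesis.

**Measurement.** Each reaction will contain 60 nM protein and 1 nM DNA. After 30 minutes at 30°C, samples will receive 100 mM fresh NaBH₄ on ice and undergo 20% urea-PAGE.

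**Calculation.** Release will equal P/(P + remaining dRP), where P sums the 5′-phosphate, adenylated and ligated bands, corrected using enzyme-free controls. Ligated material must resist alkali to count, because sealing onto retained dRP creates a labile site.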